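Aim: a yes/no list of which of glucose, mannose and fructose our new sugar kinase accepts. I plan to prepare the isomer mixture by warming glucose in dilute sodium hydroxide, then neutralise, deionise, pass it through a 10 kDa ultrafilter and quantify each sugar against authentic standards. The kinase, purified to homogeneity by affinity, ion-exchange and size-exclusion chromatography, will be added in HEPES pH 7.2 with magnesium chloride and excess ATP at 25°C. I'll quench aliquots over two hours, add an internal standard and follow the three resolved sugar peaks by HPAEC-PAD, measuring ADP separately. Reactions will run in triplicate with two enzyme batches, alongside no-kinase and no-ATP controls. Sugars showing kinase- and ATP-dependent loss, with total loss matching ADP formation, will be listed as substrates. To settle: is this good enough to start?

If I trace a glucose molecule through warm alkali, it passes through an enediol and emerges as glucose, fructose or mannose. Continued interconversion during the assay would let a rejected sugar drain away through an accepted one. But the base is neutralised and removed, and at pH 7.2 and 25°C that chemistry should be negligible over two hours. Ring opening continues, which simply replenishes whichever anomer the kinase prefers.

Could an enzyme reconnect the pools? The mixture is made chemically and ultrafiltered, and the kinase has passed three columns, so a contaminating isomerase is unlikely. The no-ATP control would expose one acting on free sugars, while one acting on sugar phosphates would not consume another free sugar. The sugars meet alkali again during HPAEC, but only briefly, and the standards get the same treatment. Acidic by-products should leave during deionisation, and matching sugar loss to ADP guards against mistaking ATP hydrolysis for phosphorylation. I would therefore trust a positive result.

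Now I consider what the kinase encounters. All three sugars compete for its active site, and they are unequally supplied, with glucose probably dominant and mannose scarce. Each is consumed in proportion to its concentration and the enzyme's efficiency with it. A real but weaker substrate could sit almost untouched until the favourite runs out. Excess ATP and the time course help, because they may reveal that later phase, but nothing guarantees it arrives within two hours. By then, the enzyme also faces accumulated ADP and sugar phosphate, which may inhibit it. A flat peak could thus mean either rejection or lost competition, and the ADP balance would look correct in both cases.

I would start as planned, with one precaution: before listing any sugar as a no, test it alone with fresh kinase, using the authentic standard already on hand. I am confident that false positives are unlikely, and I see a moderate risk of a false negative from the mixture alone.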